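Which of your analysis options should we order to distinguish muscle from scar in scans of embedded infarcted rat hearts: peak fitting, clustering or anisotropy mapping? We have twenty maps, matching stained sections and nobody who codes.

Order peak fitting, because it separates the tissues by structure, using the broad filament lattice peak for muscle and the sharp collagen orders for scar.

1. Send two or three maps first, naming the embedding medium, with infarct and remote muscle marked on the matching stains.
2. Have the marked scar checked for collagen orders. Technovit 9100 resin can erase them while sparing muscle peaks, so real scar could be missed.
3. If both peaks are present, ask for them to be fitted together, since embedding can push the muscle peak close to collagen's third order.
4. If the maps match histology, run all twenty with the same settings. Request overlays, TIFF maps you can open in Fiji and a spreadsheet of scar fractions, so nobody needs to code.

Clustering is the fallback if either peak is too weak or absent, with your stains identifying the clusters. Add anisotropy only if you also want fibre organisation, as both tissues can be strongly aligned.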